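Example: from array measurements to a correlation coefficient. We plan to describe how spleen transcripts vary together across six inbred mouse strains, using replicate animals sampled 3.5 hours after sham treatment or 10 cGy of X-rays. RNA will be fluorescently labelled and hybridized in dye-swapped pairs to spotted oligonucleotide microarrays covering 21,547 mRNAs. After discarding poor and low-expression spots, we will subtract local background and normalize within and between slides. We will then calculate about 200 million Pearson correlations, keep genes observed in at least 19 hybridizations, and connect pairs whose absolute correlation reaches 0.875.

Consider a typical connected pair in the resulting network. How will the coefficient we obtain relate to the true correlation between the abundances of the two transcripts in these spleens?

Each measurement combines transcript abundance with technical error. Error that is independent between two spots pulls their correlation towards zero, whereas error shared between them can create a correlation. We should therefore ask whether nonspecific signal, rising and falling across many spots together, could account for a typical connection.

For two otherwise unrelated measurements to correlate at 0.875, the shared signal would need roughly seven times the variance of everything else affecting each spot. That is most plausible for dim spots dominated by background, which we discard. Local subtraction and normalization remove much of the remaining common signal, and combining dye swaps cancels consistent dye bias. Meanwhile, strain differences in gene regulation and spleen cell composition supply substantial real covariation. Residual artefacts or cross-hybridization between related sequences may explain individual connections, but are unlikely to explain the typical one.

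Sampling limits the precision. With 19 independent observations, a coefficient of 0.875 has a 95% interval of roughly 0.70 to 0.95, and the interval is wider if some observations are repeat hybridizations of the same RNA. Under the same independence assumption, an unrelated pair passes our cutoff about once in a million tries, giving roughly 200 chance connections, a small share if the network contains many thousands. Selecting the highest coefficients also favours pairs whose values happened to come out high, which works against the weakening caused by independent measurement noise. We cannot assign an exact net correction from the design alone.

For a typical connected pair, the coefficient will be a reasonable, though imprecise, estimate of a real and strong correlation between the two transcripts in these spleens, with the correct sign.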